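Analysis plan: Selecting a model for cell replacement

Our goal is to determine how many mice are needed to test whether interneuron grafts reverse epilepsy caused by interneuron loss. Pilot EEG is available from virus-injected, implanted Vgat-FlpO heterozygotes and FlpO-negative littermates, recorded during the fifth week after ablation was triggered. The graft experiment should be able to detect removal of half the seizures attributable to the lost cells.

We will not size the experiment from the genotype difference, which could greatly overstate the seizures attributable to ablation. Operated carriers can seize without ablation, sometimes at rates resembling those weeks after it. Because this background is poorly characterized across colonies, we will first randomize identically operated carriers to ablation or control treatment, recording at least one baseline week and four subsequent weeks. The attributable rate will be the ablated group's mean change minus the controls' mean change at the intended assessment week. Half that rate will be our target effect.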